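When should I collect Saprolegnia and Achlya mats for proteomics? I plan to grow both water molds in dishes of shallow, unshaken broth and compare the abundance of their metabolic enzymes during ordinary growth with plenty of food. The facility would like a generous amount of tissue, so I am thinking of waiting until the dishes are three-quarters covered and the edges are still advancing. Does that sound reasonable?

An advancing edge doesn't guarantee plenty of food. In shallow rye broth, Phytophthora infestans, Phytophthora mirabilis and Pythium ultimum use about half the free amino acids by 20% coverage and nearly all by 80%, yet keep growing. Similar depletion could skew your comparison, so calibrate your own molds, starting near 20%. Deproteinize each dish's spent broth and measure its free amino acids against uninoculated broth. This isn't proven superior to judging by size, but it reveals depletion. Harvest both with about half remaining, discard overly depleted cultures and pool small mats for tissue.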